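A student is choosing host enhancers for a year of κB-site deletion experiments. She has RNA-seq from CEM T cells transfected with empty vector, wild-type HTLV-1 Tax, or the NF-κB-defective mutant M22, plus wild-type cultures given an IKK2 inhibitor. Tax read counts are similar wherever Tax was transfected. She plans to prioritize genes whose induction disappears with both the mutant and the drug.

**Why might her shortlist mislead?** Both interventions can destabilize Tax protein despite unchanged RNA, so genes induced through other pathways may qualify too.

**What should she check before choosing?** She should quantify Tax protein in those cultures, especially since reports of depletion are mixed.

**How should she select genes if Tax fell?** She should titrate wild-type plasmid in untreated cells, holding total DNA constant, to obtain expected fold changes at matching Tax protein. Among genes still clearly induced there, she should favor those with (observed − 1) / (expected − 1) well below one.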